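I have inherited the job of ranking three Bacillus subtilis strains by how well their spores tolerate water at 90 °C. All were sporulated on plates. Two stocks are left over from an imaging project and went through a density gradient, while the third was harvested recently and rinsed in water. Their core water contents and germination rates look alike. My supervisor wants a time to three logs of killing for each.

If I heat these tubes as they are, the third strain could win simply because it was cleaned least. Purification lowers wet-heat resistance, especially for spores from plates, and it can do so without shifting core water, calcium dipicolinate or germination. Those similar readings therefore give me no reassurance.

The essential thing is to give every strain identical cleanup. I'll grow at least two independent harvests of each and divide every harvest into a rinsed half and a gradient half, keeping spore counts, refrigeration time and any preheating equal. Microscopy and supernatant absorbance at 280 nm will document cleanliness, although neither predicts a kill time.

Then I'll sample through the 90 °C exposure, plot the log10 surviving fraction against time, and read each crossing of −3 directly, because the curves may bend. Strains get compared only within one cleanup level.

Why cruder spores last longer is unsettled, so I won't count on breaking up clumps to even things out. Each time I report will state the preparation it applies to.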